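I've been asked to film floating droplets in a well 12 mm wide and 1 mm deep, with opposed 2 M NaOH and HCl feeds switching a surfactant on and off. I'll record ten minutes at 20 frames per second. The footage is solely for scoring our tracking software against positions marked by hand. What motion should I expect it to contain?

This switch brings bulk along with its chemistry, and that can earn the chemistry undeserved credit. In fruit flies, overexpressing an enzyme in clock cells can shift daily activity, but so can unrelated proteins, possibly through the burden of making them.

Likewise, these feeds can produce paired vortices without any surfactant, perhaps by buoyancy. Someone calling that circulation Marangoni flow could be wrong, even though clustering does need the surfactant.

But that mistake requires a claim about causes, and I'm only comparing two sets of coordinates from the same frames. A droplet's position is equally valid whatever pushed it there.

I expect two vortices, with droplets clustering near the base, travelling toward the acid and partly dispersing. I'll film the complete mixture as planned, hand-mark both crowded and sparse frames, and report the tracking error.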